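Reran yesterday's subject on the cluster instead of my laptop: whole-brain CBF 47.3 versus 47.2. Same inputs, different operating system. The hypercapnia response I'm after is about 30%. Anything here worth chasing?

No, there's nothing to chase. A difference of 0.1 in 47.3 is about 0.2%, and it may be smaller still before rounding. Your expected response is about 14 mL/100 g/min, roughly 140 times larger. Even rescanning the same person typically moves whole-brain CBF by 5 to 10%.

Differences this small are normal between operating systems. Math libraries and compilers round slightly differently, so motion correction or registration settles on a marginally different solution and a few voxels move in or out of the mask. Neither result is more correct than the other.

Pick one machine, presumably the cluster, and process the whole study there, including any subjects already done on the laptop. Record the software versions and load them explicitly in your job script, or use an Apptainer container if the cluster is likely to be upgraded mid-study. Keep this subject as a reference to rerun after any change. I would only investigate if the result shifted by more than a percent or two, starting with software versions, masks and registration.

Your effort is better spent on the hypercapnia measurement itself. Record end-tidal CO2 so that you can express the response per mmHg, and leave out the first minute or so after each gas switch while flow settles. Use the same mask for both conditions, and compare head motion between them, since people breathe harder on CO2. If you're using pCASL, faster arterial flow can lower labeling efficiency and make the response look smaller, which a short phase-contrast scan in each condition would help you check.

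For now, keep the cluster's number and carry on with the next subject.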